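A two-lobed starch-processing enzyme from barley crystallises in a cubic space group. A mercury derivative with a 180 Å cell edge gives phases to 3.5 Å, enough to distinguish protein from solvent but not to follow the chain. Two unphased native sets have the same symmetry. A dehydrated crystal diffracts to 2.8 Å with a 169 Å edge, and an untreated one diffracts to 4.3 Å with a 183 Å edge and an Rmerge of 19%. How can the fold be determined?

Most people would first average the derivative map with the 2.8 Å data. To see the risk, consider what those data measure.

Amplitudes sample the molecule's Fourier transform at points set by the lattice. Changing the cell moves those points and so constrains the phases, whereas an identical cell adds little. But cross-crystal averaging assumes that, throughout the mask,

ρ₂(Rx + t) ≈ ρ₁(x),

where R and t describe one rigid movement.

Cubic volume scales as a³, so the dehydrated crystal has lost 1 − (169/180)³, or 17%. Such repacking can bend a protein. A rotation θ displaces density at distance r from the hinge axis by 2r sin(θ/2), which is about 5 Å for 15° at 20 Å. No single operator then fits both lobes, and averaging blurs them. The untreated crystal's 1.7% change samples new points with much less risk. The procedure follows.

1. Rank partners by cell difference and take the 183 Å crystal first.
2. Assess it by I/σ and Rpim ≈ Rmerge/√(multiplicity − 1), since Rmerge rises with multiplicity.
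3. Density-modify the mercury map, place tentative helices and mask them.
4. Index consistently and run DMMULTI with only amplitudes and sigmas for the partner. Start with the same orientation and position relative to the symmetry axes, and refine the operator.
5. Use improved connectivity to assign domains and dock homologues roughly. Side chains are unlikely.
6. Search the 2.8 Å data by molecular replacement with each lobe's averaged density separately, avoiding crude coordinates. If one searches poorly, suspect an internal hinge.
7. Check that a borderline hit, with a Z-score near 6, adjoins the secure lobe. Combine the solutions for phasing, build only if both lobes are interpretable, and confirm with Rfree.

Support for this order is thin and the percentages are not thresholds, so compare maps before and after averaging. Distant cells remain useful for rigid molecules, or once each domain has a reliable mask and operator.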